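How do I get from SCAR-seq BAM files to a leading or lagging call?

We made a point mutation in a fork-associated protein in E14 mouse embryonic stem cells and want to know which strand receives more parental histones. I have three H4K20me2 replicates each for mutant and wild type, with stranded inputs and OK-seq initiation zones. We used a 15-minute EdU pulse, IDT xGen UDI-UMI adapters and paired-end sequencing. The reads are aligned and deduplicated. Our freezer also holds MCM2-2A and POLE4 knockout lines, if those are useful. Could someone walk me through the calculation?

With your adapters, the score you want is **(R − F)/(R + F)**, where F and R are the signals from fragments whose read 1 aligns forward and reverse. This is the usual partition score multiplied by −1. The usual version assumes that read 1 has the sequence of the EdU-labelled strand, whereas xGen UDI-UMI SCAR-seq libraries are reported to give its complement. If you miss that, your plot will look perfectly normal and name the wrong strand.

Here is the full calculation.

1. Split the fragments by the orientation of read 1. If you use someone else's script, check whether it already reverses strands or counts read 2, because the correction must happen only once.
2. Bin each strand into 1 kb windows and scale to counts per million (CPM).
3. Smooth each window with the 30 windows before it and the 30 after it.
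4. Treat the matched input likewise, subtract it strand by strand and set anything negative to zero.
5. Remove windows in which neither strand reaches 0.3 CPM.
6. Calculate the score above and average it around your OK-seq zones.

A curve below zero to the left of the zones and above zero to the right now indicates a leading-strand preference. The reverse indicates a lagging-strand preference.

Do thaw at least one of those lines and process it with identical adapters and code. H4K20me2 strongly favours the leading strand in MCM2-2A and moderately favours the lagging strand without POLE4. If your control comes out backwards, so does your sign. Three matching replicates cannot reveal that, and neither can comparing your new mutant with fork directionality.

The control matters all the more because the source for the inversion is a methods note citing the manufacturer, without a side-by-side adapter test. Don't assume that other UMI adapters behave this way, and repeat the control whenever your protocol changes.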